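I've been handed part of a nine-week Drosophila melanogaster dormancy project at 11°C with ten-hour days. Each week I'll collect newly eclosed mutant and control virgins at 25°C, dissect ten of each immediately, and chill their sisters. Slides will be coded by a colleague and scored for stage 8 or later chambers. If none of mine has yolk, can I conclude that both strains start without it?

Scoring bias is the obvious worry, but the coded slides deal with that.

Nine weeks of sampling does resemble a design in which a response fades under continued treatment. That requires the same animals to stay exposed. In females held in this cold, yolk appears in roughly half by two weeks, is rarest near three, and returns in about half by six to nine, probably as arrest weakens. Their deep arrest has to be located strain by strain.

My females, however, will never have been chilled. The ninth batch is as fresh as the first, so there is nothing to fade. I'll score them as planned, pool the batches within each strain, and report that both start without yolk.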